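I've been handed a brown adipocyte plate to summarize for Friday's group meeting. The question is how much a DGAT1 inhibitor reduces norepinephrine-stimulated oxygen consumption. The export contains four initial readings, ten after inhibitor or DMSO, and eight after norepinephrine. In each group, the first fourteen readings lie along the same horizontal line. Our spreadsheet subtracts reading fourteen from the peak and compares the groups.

Is reading fourteen a fair starting point? It would mislead me if the inhibitor had lifted resting respiration, as thapsigargin can, because subtracting a raised value makes an unchanged peak look inhibited. I would then need to measure from before the drug.

But reading fourteen matches the untreated readings, so either starting point gives the same answer. I'll use the spreadsheet as it stands, average the rises within each group, and report percent inhibition as 100 × (1 − inhibitor rise / DMSO rise).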